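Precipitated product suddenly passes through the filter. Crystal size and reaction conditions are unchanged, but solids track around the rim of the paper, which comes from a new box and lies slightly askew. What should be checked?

Check the diameter and seating of the new paper first. Solids tracking around the rim mean that slurry is bypassing it, and a paper that lies askew is probably slightly the wrong size or too stiff to seal.

1. Compare the new box with the old for diameter and grade, and lay one paper on another if any old stock remains. In a Büchner funnel, the paper should lie flat and cover every hole with a margin, without climbing the wall. An oversized paper puckers into channels, while an undersized one exposes holes when it shifts. Use the correct size, or trim an oversized one neatly.

2. Check how it is seated. Centre it, wet it with the liquid that the slurry is in, and pull it down under vacuum before pouring. Hardened grades may need smoothing at the edge. Pour gently onto the centre down a glass rod and keep the suction on, since a loose paper can float.

3. Look at the funnel and vacuum if the edge still lifts. Dried solid or a chip on the plate can hold the paper up, and a leaking adapter can leave too little suction to hold it down.

4. Consider retention only if the rim is clean and the filtrate remains cloudy. The new box may be a coarser grade, in which case return to the old one or use a finer paper.

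The quickest test is to filter a small portion of the same slurry through a properly fitted, wetted new paper into a clean flask. A clear filtrate confirms that the seal was the problem. If it is cloudy, repeat with the old paper or a sintered funnel, which also serves as a fallback because it has no edge to seal.

The product that escaped is recoverable. Pass the cloudy filtrate through the reseated filter, ideally over an established cake, and rinse the flask with clear mother liquor so that you do not dissolve any.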